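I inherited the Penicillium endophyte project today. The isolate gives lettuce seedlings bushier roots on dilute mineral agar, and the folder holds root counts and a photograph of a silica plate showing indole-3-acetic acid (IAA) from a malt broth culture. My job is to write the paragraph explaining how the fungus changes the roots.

That photograph only tells me about malt broth. Trichoderma can stimulate branching on dilute medium without yielding detectable IAA in it, even when fed tryptophan. Whether Penicillium behaves similarly needs checking.

I'll extract malt and liquid mineral cultures, both with and without 10 mM tryptophan, and repeat the chromatography. Unrelated compounds can travel alongside IAA, so my spot must also stain the standard's colour, intensify with tryptophan, and come from an extract that activates the DR5::GUS auxin reporter. A malt-only positive would leave the IAA explanation unsupported, though not excluded.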